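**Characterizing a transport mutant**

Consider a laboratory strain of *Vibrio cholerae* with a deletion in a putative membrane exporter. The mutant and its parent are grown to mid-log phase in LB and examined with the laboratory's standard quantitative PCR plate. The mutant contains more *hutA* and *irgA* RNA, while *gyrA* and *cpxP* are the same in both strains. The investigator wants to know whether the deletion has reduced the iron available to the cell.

Fur represses iron uptake genes when iron is plentiful, so their induction ordinarily signals a smaller iron supply. An exception arises when loss of RND efflux activates the Cpx envelope stress response. CpxR then raises *hutA* while other Fur targets stay level, and added iron lowers the signal by turning Cpx off. Here, however, the Cpx indicator *cpxP* is unchanged, and a second Fur target has risen with *hutA*. The ordinary interpretation applies.

Proceed with a supplementation experiment. Divide each culture between plain LB and LB with added iron, and collect RNA at the same cell density. Normalize each transcript to *gyrA*, then express the mutant value relative to the parent value in the same medium. Iron shortage predicts that supplementation will repress both uptake genes and narrow the difference between strains. Restore the deleted gene to confirm that its loss caused the effect.

If these predictions hold, conclude that the mutant has less iron available to Fur under these conditions. Identifying what the transporter carries requires separate experiments.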